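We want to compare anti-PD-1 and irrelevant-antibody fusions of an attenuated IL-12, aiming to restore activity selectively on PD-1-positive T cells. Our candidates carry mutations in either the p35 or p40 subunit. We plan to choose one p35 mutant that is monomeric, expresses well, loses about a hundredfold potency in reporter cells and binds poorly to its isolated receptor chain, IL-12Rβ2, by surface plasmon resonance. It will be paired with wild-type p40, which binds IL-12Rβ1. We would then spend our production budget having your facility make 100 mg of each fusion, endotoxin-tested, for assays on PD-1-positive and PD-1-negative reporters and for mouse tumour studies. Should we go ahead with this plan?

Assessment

The two fusions will separate only if holding the cytokine beside a PD-1-positive membrane makes up for the defect we introduce. So far, our selection criteria show that the mutant is weak, which does not tell us whether its activity is recoverable. Gross misfolding seems an unlikely explanation for that weakness, since it is monomeric and expresses well. Unequal endotoxin could mimic a difference between the fusions in mice, but the planned testing covers that.

The harder question is which step we have weakened. IL-12 must bring together IL-12Rβ1, through p40, and IL-12Rβ2, through p35. An antibody tether raises local concentration, so it readily replaces a weakened initial capture from solution. With wild-type p40, however, the cytokine can already be captured through IL-12Rβ1. If the p35 mutation mainly impairs subsequent recruitment of IL-12Rβ2, or leaves a complex too brief to signal, another anchor may add little. Both fusions could then stay weak on PD-1-positive cells. Poor binding to an isolated chain cannot distinguish this from a defect that tethering would overcome.

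Intact p40 also preserves binding to IL-12Rβ1 on PD-1-negative cells. Both fusions share that property, so it would not bias their comparison, though it could narrow selectivity. A p40 mutant might make capture depend more on PD-1 while preserving the IL-12Rβ2 contact. That is a reason to keep those candidates, although linker reach and orientation could affect either class, and only assembled fusions can settle the matter.

We should not commit to the 100 mg batches yet. The p35 mutant may work, but we are confident that failed rescue is too real a risk to stake the whole budget on. We should first make small batches of a few p35 and p40 mutants on both antibodies and compare full dose responses on matched PD-1-positive and PD-1-negative reporters. Production money should then go to the pair showing the largest PD-1-dependent gain in potency with a good maximal response.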